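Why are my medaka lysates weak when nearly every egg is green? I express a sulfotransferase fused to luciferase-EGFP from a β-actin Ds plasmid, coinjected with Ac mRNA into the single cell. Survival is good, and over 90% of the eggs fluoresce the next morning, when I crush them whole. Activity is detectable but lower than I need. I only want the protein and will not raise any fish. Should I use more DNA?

A whole-egg lysate contains protein from every part of the egg, whether or not the embryo made it. The usual reason for aiming at the cell, poor transfer from yolk to embryo, therefore need not constrain you.

The biggest improvement comes from pairing the ef1αA promoter with yolk injection, which should lift activity about three and a half times. Simply redirecting your current plasmid is likely to make things slightly worse. Swapping to ef1αA or capped mRNA while staying in the cytoplasm will change little, and mRNA gains little in yolk either.

Here is the full recipe.

1. Replace β-actin with ef1αA in your Ds construct. Retain the fusion provided the enzyme works with it.
2. Combine plasmid and Ac mRNA at final concentrations of 10 and 100 ng/µL, respectively. More DNA is unhelpful, as 20 ng/µL is more lethal and no more productive.
3. Drop one-cell eggs into holding wells. Skip the alignment and inject 2–4 nL directly into the yolk.
4. Start with about 25% extra eggs. Roughly seven in ten should survive, and you still come out around threefold ahead for each egg used.
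5. Give them one day at 28°C and no longer, because activity tails off. Expect the green signal to sit mostly in the yolk.
6. Crush the green eggs without removing the yolk, using 40 in 50 µL of buffer to begin with. Pellet the debris and assay the liquid, with an uninjected extract as your blank.

Your 90% figure says little about yield, since weak and strong combinations both light up most eggs. Use enzyme activity to compare them, or, if egg supply limits you, activity per positive egg × fraction surviving × fraction positive.

This advantage has not been widely replicated. Verify it by trying each plasmid in each compartment, and check afresh for any other promoter or species.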